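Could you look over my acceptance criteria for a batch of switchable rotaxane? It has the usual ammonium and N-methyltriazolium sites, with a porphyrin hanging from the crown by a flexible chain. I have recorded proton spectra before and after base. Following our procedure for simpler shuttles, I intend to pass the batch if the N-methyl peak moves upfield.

That criterion would fail a good batch. Expect the methyl to go downfield by around 0.6 ppm. Most likely, the compact protonated form holds the porphyrin against the free triazolium, and moving the ring there removes this strong shielding.

Base acceptance on the triazolium C–H (near +1.5 ppm), the CH₂ next to it (+0.7 ppm) and the CH₂ groups around the ammonium (−1.2 ppm). Because the mechanism is not firmly established, run a porphyrin-free shuttle alongside and check that only this control shows the upfield methyl movement.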